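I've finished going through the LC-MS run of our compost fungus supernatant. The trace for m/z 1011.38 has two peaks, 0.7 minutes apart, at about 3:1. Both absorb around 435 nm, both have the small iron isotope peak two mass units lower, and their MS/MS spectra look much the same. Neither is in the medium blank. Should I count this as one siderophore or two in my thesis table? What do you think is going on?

I'd provisionally count two, listed as isomers A and B. My best bet is ferrirubin and ferrirhodin, which both give a protonated iron complex at m/z 1011.384. They differ only in the trans or cis geometry of their side chains, so they can separate on a column yet fragment almost identically while bound to iron. Your absorbance, isotope and blank results support both peaks being fungal iron complexes.

There are three explanations worth considering, likeliest first:

- The fungus makes two isomers. Both should then appear in fresh supernatant from independent cultures, and both belong in your count.
- One isomer forms during handling. The minor peak should then be smaller or absent in a fresh sample kept cold, dark and near neutral pH. If it is absent, count one and footnote the other.
- One compound gives two peaks, through a strong injection solvent or slowly interconverting forms. Solvent splitting should disappear when you dilute fivefold in starting mobile phase, whereas interconverting forms will regenerate each other after separation.

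The most useful test is to collect each peak separately, dilute with water and reinject, both immediately and the next day. If each keeps its own retention time, you have two compounds. If each returns to the 3:1 pair, count one. Collect only the peak centers, flattening the gradient if necessary, so that overlap doesn't mimic interconversion. Run a fresh supernatant in the same session to check for a handling artifact.

To name them, remove the iron from a portion of each collected peak with 8-hydroxyquinoline and fragment m/z 958.47. The trans form (ferrirubin) expels hydroxyornithine, giving a strong 828.399, while the cis form (ferrirhodin) mainly sheds successive acyl groups of 112.052 Da. Use high resolution, since cis gives a weak 828.410, and report the geometry as assigned by MS/MS. The rule rests on few compounds, so if the pattern is intermediate, spike the untreated sample with authentic ferrirubin and ferrirhodin separately and see which peak grows. Elution order alone isn't enough. The last resort is NMR on purified material with the iron removed or replaced by gallium.

If the thesis can't wait, give each peak a row with its retention time, accurate mass and relative area. A suitable footnote would be: "Putative isomers consistent with ferrirubin and ferrirhodin; individual identities not confirmed with standards."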